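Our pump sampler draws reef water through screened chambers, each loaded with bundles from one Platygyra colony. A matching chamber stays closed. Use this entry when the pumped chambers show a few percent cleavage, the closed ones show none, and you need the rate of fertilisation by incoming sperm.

1. Do not credit the difference to incoming sperm. Bundles contain their own, and selfing could explain every embryo despite blank controls.
2. Score at three and six hours, because limited evidence suggests selfing can start late.
3. Genotype larvae and adults, including the mother as a candidate father, because only non-maternal alleles demonstrate outside sperm.
4. Multiply total fertilisation by the outcrossed share of larvae to remove selfing. Lacking genotypes, label the total an upper bound, since all of it could be selfed.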